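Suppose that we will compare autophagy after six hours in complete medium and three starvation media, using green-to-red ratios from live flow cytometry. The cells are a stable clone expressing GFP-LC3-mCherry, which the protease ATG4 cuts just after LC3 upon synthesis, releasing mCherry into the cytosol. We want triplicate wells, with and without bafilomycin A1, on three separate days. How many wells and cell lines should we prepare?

Variable transfection often forces extra replication, but a stable clone removes that concern. The count depends instead on whether the normaliser is caught up in the response, because it would then distort every value divided by it. Bacterial promoter measurements suffer in this way when the inducing treatment also represses the reference promoter.

For an autophagy reporter, the trouble requires LC3 to carry the red protein into lysosomes. With tandem mCherry-GFP-LC3 it does, and red can disappear nearly as fast as green. Experience with that reporter is mixed, so its users should check each colour against a second line lacking LC3.

Here, however, mCherry parts from LC3 before LC3 joins a membrane. Only GFP is targeted to autophagosomes, while red behaves as ordinary cytosolic protein made in equal amounts. The ratio thus measures selective loss of LC3, as intended. Prepare one line and 4 × 2 × 3 = 24 wells per day, or 72 in all, plus routine cytometer controls.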